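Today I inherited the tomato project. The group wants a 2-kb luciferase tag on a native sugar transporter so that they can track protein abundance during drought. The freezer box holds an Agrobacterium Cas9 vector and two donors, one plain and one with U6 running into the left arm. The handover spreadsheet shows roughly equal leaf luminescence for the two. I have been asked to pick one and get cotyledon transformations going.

My first instinct is to take the simpler donor, but I could spend a season on it and recover no knock-ins. What does the tie actually tell me? It covers one position and one direction. Nobody has tried U6 beyond the right arm, running antisense to the tag, and that change can turn no benefit into a severalfold one.

Should I use a polymerase II promoter instead? That seems premature. I want the duplex opened, and I may not need a 2-kb RNA for that.

So I will clone the missing version, keeping the release sites outside the whole module, and confirm that the reporter has an intron and is in frame. All three donors will go into leaves with the same Cas9 and guides on three separate occasions. I will read them at 48 hours and divide by the plain donor's value each time.

I cannot assume that this tomato locus favors the right end, since the explanation remains unproven. The ratios will choose my donor, and I will check regenerants by sequencing across both junctions.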